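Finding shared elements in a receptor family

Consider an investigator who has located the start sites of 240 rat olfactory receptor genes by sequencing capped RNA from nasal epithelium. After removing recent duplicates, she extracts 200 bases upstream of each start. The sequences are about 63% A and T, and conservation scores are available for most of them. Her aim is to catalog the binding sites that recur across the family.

Such sequences come from gene clusters embedded in AT-rich DNA, where functional homeodomain sites resemble their surroundings. A background fitted to those surroundings can therefore explain the sites away. The investigator should perform two otherwise identical searches, one with a local background and one with a background of all rat promoters, and merge the results, because each can miss motifs. Composition is controlled afterwards. The strongest candidates outnumber their matches in dinucleotide-preserving shuffles, cluster near start sites, and are more conserved than neighboring bases, after correction for multiple testing.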